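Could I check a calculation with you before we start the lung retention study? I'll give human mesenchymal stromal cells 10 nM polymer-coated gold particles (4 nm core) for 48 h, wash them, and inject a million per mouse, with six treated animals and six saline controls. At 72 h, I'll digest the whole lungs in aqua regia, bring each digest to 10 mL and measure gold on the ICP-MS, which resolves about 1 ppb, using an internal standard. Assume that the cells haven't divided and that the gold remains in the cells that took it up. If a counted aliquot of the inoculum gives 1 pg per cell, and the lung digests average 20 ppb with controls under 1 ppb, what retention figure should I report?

The calculation rests on a mass balance. A million cells at 1 pg each carry 1,000 ng of gold. A digest at 20 ppb contains 20 ng/mL, so 10 mL holds 200 ng, equivalent to 200,000 cells.

ICP-MS calibration is built around dissolved metal in clean acid. It assumes that the sample's gold is equally dissolved and reaches the plasma equally well, whereas this gold starts as coated particles inside tissue. Aqua regia, however, readily dissolves 4 nm cores and stabilises the gold as chloride complexes, and a thin polymer coat should not protect them through a full digestion. A mouse lung weighs roughly 0.15–0.2 g, leaving only a few milligrams of digested solids per millilitre. Any resulting suppression should be modest and largely corrected by the internal standard, particularly with acid-matched standards. The unlabelled lung cells contribute essentially no gold, and the controls limit background to under 10 ng, or less than one percentage point of the dose.

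Converting gold to cells also assumes that retained cells carry the average load. Larger cells might both take up more gold and lodge more readily, inflating the estimate. Most intravenously injected stromal cells are large enough to lodge in the lung initially, however, so strong selection by size is unlikely, and nothing here suggests a substantial bias. Division and transfer to host cells are excluded by the stated assumptions, and the load was measured on the inoculum itself.

The figure to report is about 20% retention at 72 hours, or roughly 2 × 10⁵ cells per pair of lungs, with the spread across the six animals. Subtracting the control value would lower this to no less than about 19%. The figure describes labelled cells retained, since gold does not indicate whether they are alive.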